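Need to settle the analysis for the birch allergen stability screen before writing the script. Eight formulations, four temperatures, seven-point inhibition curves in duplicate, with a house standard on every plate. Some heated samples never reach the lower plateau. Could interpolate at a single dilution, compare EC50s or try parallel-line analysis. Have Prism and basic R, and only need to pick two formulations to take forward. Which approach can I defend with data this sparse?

Use relative potency from a constrained four-parameter fit, which is the sigmoid version of parallel-line analysis. Sharing parameters lets the complete curves support the incomplete ones, whereas free EC50s are unreliable without a plateau.

- First compare each formulation's unheated curve with the house standard. Additives reach the coated plate, and some, such as thimerosal, can lower the maximum signal and change the slope, which normalizing afterward may not cancel.
- Fit each plate against log concentration, sharing top, bottom and slope between each formulation's heated samples and its own unheated control on that plate. Share with the house standard only if the unheated shapes match. Prism's global fitting does this, as does nls in R. Anchor the plateaus with uninhibited and fully inhibited wells if available.
- Calculate percent remaining as 100 times the unheated control's EC50 divided by the sample's EC50.
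- Inspect residuals and compare with freely fitted slopes. A curve that is simply shifted is fine, but one that is clearly shallower than its control or levels off early may reflect altered epitopes, so flag it as nonparallel.
- If a sample never reaches about 50% inhibition, report potency as below a limit rather than extrapolating.

Fix these rules beforehand, and rank at the temperature that best separates formulations while leaving most measurable, checking that the neighboring temperature broadly agrees. If many curves are nonparallel, rank by interpolation at one common dilution within each unheated control's working range, calling it apparent potency.

Duplicate wells only capture assay precision, so if second and third place are close, rerun the top three on one plate from independently heated aliquots.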